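Dear student,

A muscle biologist would reasonably take a fibre full of blood antibody to be dead. Yet in injured mice with weakened autophagy, many such fibres seem to recover, their leakiness unexplained. A sign that served well in ordinary animals covers two populations in these, and separating them takes independent evidence. That brings me to your project.

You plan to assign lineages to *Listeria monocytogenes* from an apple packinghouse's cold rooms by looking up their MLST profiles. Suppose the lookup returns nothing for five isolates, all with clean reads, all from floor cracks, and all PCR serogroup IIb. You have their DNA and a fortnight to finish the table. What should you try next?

You will want to fall back on a customary sign, precisely where the material is least familiar and other bearers are least excluded. IIb is your antibody stain, and lineage III your living fibre. Entering all five as lineage I could erase a whole lineage from your table.

Lineage III sometimes carries the IIb marker, ORF2819, and it can abound in packinghouses. Fibres can be told apart by appearance, but you need sequences. Look first for a six-allele match within an established clonal complex, which normally gives the lineage. Failing that, concatenate the seven genes, align them with references from all four lineages, and build a neighbor-joining tree. If the loci disagree or support is weak, leave the lineage unconfirmed and sequence the genome.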